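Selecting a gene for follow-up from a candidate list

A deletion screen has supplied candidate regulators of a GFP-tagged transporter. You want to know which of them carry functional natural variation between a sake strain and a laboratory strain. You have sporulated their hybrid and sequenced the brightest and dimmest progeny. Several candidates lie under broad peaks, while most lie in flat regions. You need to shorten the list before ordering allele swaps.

Add two rounds of unselected intercrossing and map again before striking off any candidate. A flat region can contain linked alleles with opposite effects, which one meiosis seldom separates. Further meioses can bring these into view and tighten broad peaks. Sorting the old pools harder chiefly raises the peaks you already have, so give it lower priority.

Start with a large batch of unsorted spores and complete two cycles of random mating and sporulation. Gather over a million haploids of a single mating type, then collect about 100,000 from each 5% extreme of size-adjusted GFP. Sequence them along with samples taken before and after a mock sort.

Score variants with G = 2Σ O ln(O/E), using observed and expected allele counts in each pool. Attach the sign of the frequency difference and apply tricube smoothing over about 40 kb. Favor candidates near maxima or minima at a threshold that controls rarely reach.

This remedy has not helped in every lab. Verify that new peaks recur in an independent replicate more often than shuffled positions would.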